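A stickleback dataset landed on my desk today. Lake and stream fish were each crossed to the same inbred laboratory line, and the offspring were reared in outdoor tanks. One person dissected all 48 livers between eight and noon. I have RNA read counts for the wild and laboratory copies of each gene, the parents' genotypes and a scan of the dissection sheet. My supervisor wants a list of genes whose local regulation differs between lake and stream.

The dissection sheet decides whether I can deliver this. Two alleles in one liver need not react equally to warming water or time of day, so their ratio can drift all morning. In field-grown plants, such drift can touch more genes than ancestry does. I don't know its size in fish liver, so I must estimate it here.

I will start by plotting origin against dissection order. If all the lake crosses came first, a covariate would only extrapolate, and flat trends within groups would not clear them. I would label the differences confounded and request fresh fish, dissected in alternation.

If origins are well mixed, I can run a precision-weighted regression for each gene: log2(wild/laboratory) = origin + tank block + order + order² + order³. One dissector means no team term.

My supervisor should see the number of order-responsive genes beside the number differing by origin, with both adjusted and unadjusted estimates. Where drift is linear, the unadjusted bias is its slope times the gap between the groups' mean dissection times.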